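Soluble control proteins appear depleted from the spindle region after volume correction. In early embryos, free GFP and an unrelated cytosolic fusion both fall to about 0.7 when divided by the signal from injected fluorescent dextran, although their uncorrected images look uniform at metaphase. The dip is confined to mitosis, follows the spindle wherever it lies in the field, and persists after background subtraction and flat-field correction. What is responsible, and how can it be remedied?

The dextran is most likely accumulating in the spindle region. With uniform GFP, a ratio of 0.7 implies about 1.4-fold dextran enrichment, so the correction creates the dip. Confirm this in the dextran channel alone, then distinguish two causes:

1. The polymer may partition differently from proteins. In C. elegans embryos, dextrans of different sizes accumulate after nuclear envelope breakdown, whereas polyethylene glycol (PEG) doesn't. A smaller dextran is therefore unlikely to help. Try nonreactive PEG, ideally with the same dye.
2. The dye or charge may promote association with spindle components. Try a neutral, nonfixable dextran of the same size with a different dye. Loss of enrichment after nocodazole would implicate microtubules.

The most dependable remedy is normalizing to labeled PEG or a soluble protein such as mCherry, after checking that it gives a flat ratio with GFP in your species. For existing data, report spindle-to-cytoplasm ratios without dextran correction, alongside the GFP control.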